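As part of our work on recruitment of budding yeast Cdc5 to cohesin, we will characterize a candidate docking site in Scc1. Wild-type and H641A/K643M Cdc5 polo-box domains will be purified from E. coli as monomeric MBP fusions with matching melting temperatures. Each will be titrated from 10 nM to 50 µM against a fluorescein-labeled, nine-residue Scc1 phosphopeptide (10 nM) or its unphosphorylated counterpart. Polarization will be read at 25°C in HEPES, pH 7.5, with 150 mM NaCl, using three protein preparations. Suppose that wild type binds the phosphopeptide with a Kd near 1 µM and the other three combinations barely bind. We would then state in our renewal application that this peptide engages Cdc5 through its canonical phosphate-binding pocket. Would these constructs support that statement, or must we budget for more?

The claim needs binding to depend both on the phosphate and on the pocket that normally holds it. His641 and Lys643 are the conserved residues that grip the phosphate in the polo-box domain, so you have the appropriate mutant. My first worry would be that it fails to bind because it is misfolded. However, it is monomeric and melts like wild type. MBP can dominate a melting curve, but a collapsed passenger domain would tend to aggregate, and these are substitutions in a solvent-accessible binding cleft. Three preparations also make a bad batch an unlikely explanation.

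Could the signal come from fluorescein or the peptide sticking to MBP? The unphosphorylated peptide carries the same dye and the mutant carries the same tag, yet both barely bind. General attraction to a negative charge is also a poor explanation for micromolar binding in 150 mM NaCl that disappears when these particular residues change. A second binding surface on the domain deserves a thought, but that surface should remain in the mutant, which would then still bind.

Then I would ask whether the titration can support the comparison. The 10 nM probe is a hundredfold below the Kd, so depletion is negligible, and 50 µM protein gives about 98% saturation, enough to define the wild-type plateau. Viscosity or scattering at high protein concentration would affect the other three combinations too. You cannot assign those combinations precise affinities, but your statement does not require any.

Finally, a nine-residue peptide cannot establish that this site is phosphorylated in cells or recruits Cdc5 to intact cohesin. Your sentence claims neither. A structure would show the contacts in detail, but the loss of binding on removing either the phosphate or its recognition residues already identifies the pocket.

Given those results, I am highly confident that these constructs support the statement. Use it as worded, without budgeting for more.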